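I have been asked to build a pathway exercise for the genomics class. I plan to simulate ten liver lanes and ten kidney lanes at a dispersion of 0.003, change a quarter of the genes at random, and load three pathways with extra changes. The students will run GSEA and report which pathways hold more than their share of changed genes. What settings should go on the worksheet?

Ten lanes per tissue would normally persuade me to shuffle the sample labels. But on simulated counts with dispersion at or below 0.01, that mode of GSEA, with its default signal-to-noise score, declares many sets enriched when their changed genes fell there by chance. Plenty of lanes is no protection. My students would follow the instructions perfectly and report pathways I never loaded.

So I need them to compute a signed liver-versus-kidney score for each gene, sort the list, and give it to GSEAPreranked with the enrichment statistic set to "classic". This unweighted version looks only at rank order and shuffles genes, and it avoids those spurious calls.

They should then put their leading sets through camera, which allows for correlation among genes. They will need that habit with real tissue, where co-regulated genes are likely to mislead a gene-shuffling test.

I can't assume the ranked analysis is sensitive enough to recover my three pathways, so I will try the exercise before writing the answer key. The worksheet will specify unweighted preranked GSEA followed by camera.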